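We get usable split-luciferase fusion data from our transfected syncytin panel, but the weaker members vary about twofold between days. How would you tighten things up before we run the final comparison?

I'd run the whole panel together on each day and normalise to a reference syncytin on every plate. Much of the variation probably comes from transfection efficiency and cell state, with background adding noise for the weak members.

First, replot your existing data. If all members rise and fall together, normalisation should remove most of the spread. If only the weak ones move, check how close they sit to the empty-vector signal.

- Standardise the cells by using a narrow passage range, counting before seeding and fixing the mixing ratio, since weak fusogens are sensitive to contact.
- Use one quantified prep of each plasmid throughout, with master mixes and constant total DNA.
- Run a pilot time course, for example 6, 12 and 24 hours after mixing, and choose a point where weak members clear background before strong ones plateau.
- Use three or four wells per construct, fill the edge wells with PBS, and keep substrate temperature and read delay constant.

For the final comparison, do at least four independent days and analyse log-transformed values with day as a blocking factor, treating days as your replicates. If your constructs carry a tag or IRES reporter, check the weak members untagged and expressed alone before ranking them, since either may understate weak activity. If they still hover near background, raising receptor expression in the target cells may help where the receptor is known. Otherwise, report them as a weak group without ranking them.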